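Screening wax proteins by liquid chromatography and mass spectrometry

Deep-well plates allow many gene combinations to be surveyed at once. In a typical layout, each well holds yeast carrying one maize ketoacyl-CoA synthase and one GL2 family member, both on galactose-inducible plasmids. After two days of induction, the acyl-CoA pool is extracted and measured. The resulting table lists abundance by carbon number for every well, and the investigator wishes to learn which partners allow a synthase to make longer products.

It is customary to classify partners by the longest product in this table, but induced cultures can fall a whole elongation cycle short. No detector can reveal a chain the cells never made. Build the screen instead in a wild-type diploid, with both genes behind the constitutive GPD promoter on high-copy plasmids, and grow for 72 hours at 30°C in selective glucose medium. Count extension when a longer product is absent from empty-vector and both single-gene wells. Treat any apparent ceiling as provisional until other regimes and hosts agree.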